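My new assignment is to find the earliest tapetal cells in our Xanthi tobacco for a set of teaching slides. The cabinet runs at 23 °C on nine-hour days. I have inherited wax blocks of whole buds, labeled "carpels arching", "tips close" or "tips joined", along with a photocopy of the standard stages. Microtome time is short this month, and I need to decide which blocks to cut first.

The table tempts me to skip the open carpels, but then I would miss the onset. Closure is so gradual that, at this day length, the inner tapetum leads fusion by about two days. I'll start with "arching" and work upward. For every bud, I'll log fusion, inner tapetum and outer tapetum separately, measure the pistil in sections, and line up the records by that length. The timing isn't widely verified, so I'll cut younger buds until I find anthers without any tapetum and have bracketed its arrival myself.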